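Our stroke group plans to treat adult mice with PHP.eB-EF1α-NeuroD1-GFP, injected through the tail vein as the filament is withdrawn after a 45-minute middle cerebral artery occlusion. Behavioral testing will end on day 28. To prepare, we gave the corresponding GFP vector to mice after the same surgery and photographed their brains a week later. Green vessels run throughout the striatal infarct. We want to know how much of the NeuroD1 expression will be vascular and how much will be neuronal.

Let E be the number of visibly green endothelial cells and O the number of other green cells. The vascular share is s = E / (E + O).

PHP.eB binds Ly6A on endothelium. Vector that stays and expresses there contributes to E, while vector that crosses can contribute to O. Stroke changes those endothelial cells, and NeuroD1 can change them again. Thus s is a function of injury, cargo and time, even with capsid and promoter fixed.

The photographs estimate s(stroke, GFP, day 7), whereas the question concerns s(stroke, NeuroD1, day 7). Expect roughly a half for the first and a hundredth for the second. These expectations rest on limited evidence, so the second must be measured directly.

1. Set the arguments to their real values by injecting NeuroD1-GFP through the tail vein at reperfusion, at the treatment dose. A stroke GFP group isolates the cargo effect, and a healthy GFP group then isolates the injury effect. Trace lineage independently, since NeuroD1 might change identity.
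2. Vary time by harvesting on days 3, 7 and 28. The last date alone would miss brief endothelial and astrocytic expression.
3. Identify E with CD31, and divide O using NeuN, GFAP, Iba1 and Olig2. Stain for GFP, NeuroD1 and Ly6A as well.
4. A smaller infarct changes the tissue behind the ratio, so give cells per area alongside shares in core, peri-infarct and contralateral regions.
5. For any later vascular sort, it follows that mice per pool = cells needed / (green cells recovered per mouse × s). Verify each vector's inputs by cytometry, and consider collecting CD31-positive cells irrespective of GFP.
6. E omits expression below detection, so test dark endothelium for NeuroD1 RNA and vector genomes. Avoid comparing whole green pools, whose cell types differ between vectors.

A fall in s cannot distinguish altered crossing from silencing, weaker expression or cell loss, and an accompanying fall in Ly6A does not prove causation. The result is also specific to this route and host. Delayed intracranial injection tends to label mainly neurons with either vector, and Ly6A-dependent entry does not extend to primates.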